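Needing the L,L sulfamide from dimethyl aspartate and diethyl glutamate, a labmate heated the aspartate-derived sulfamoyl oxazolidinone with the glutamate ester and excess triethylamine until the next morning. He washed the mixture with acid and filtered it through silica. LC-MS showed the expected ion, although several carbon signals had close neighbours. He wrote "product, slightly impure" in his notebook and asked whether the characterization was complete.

Remake it with heat and base kept apart. Heat the aspartate hydrochloride with sulfuryl chloride in acetonitrile, without base, trapping the fumes. Mix the isolated sulfamoyl chloride with the glutamate salt in ice-cold dichloromethane, add triethylamine last, and stir for 30 minutes at room temperature.

Those neighbouring signals suggest a diastereomer formed in hot base, which would share the product's mass and probably survive that cleanup. The cause is unproven, so measure both batches by HPLC, confirming separation with a spike made from D-glutamate ester.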